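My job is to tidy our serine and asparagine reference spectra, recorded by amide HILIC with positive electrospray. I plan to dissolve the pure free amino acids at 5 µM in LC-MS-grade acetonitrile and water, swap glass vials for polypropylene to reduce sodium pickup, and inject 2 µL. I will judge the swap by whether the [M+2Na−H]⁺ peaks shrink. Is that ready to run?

I am treating less signal as evidence of less contaminant, which can fail when the contaminant also disables the measurement. Impure blood culture DNA can shut down sequencing pores, probably through carryover, however much DNA is present.

Plasma brings enough sodium to suppress electrospray severely. That is probably why removing over 90% can enlarge the adducts of polar amino acids eluting after it.

But that reversal needs a heavy salt load to relieve, and my pure solutions have none. Traces from glass supply adducts without creating plasma's overwhelming sodium band. I will go ahead, inject the same solution from both vial types, and read smaller adduct peaks as less sodium pickup.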